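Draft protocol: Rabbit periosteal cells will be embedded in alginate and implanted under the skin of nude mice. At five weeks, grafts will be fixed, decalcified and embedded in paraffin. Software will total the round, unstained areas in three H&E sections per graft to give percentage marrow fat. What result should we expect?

Comments: The software will report a number whether or not fat is present, because it tests only geometry. Such measurements absorb any other material of similar form. Microbiologists meet this when bacteria clump after viral lysis and image analysis awards biofilm to strains that cannot make it.

In this graft, the competing material would be surviving alginate or the gaps where it has dropped out. Matrigel bone grafts can show convincing vacuoles that contain no fat and probably represent leftover gel. For alginate this is a suspicion, so expect a possible overestimate of unknown size, and settle it directly.

1. Freeze part of every graft before paraffin processing.
2. Apply Oil Red O to frozen sections, and a perilipin antibody validated for both species, with known fat beside each.
3. Include only vacuoles with a perilipin rim and supporting lipid staining. List those negative for both separately.
4. Withhold the word "marrow" until megakaryocytes, sinusoids and blood precursors show that the cellular areas are more than inflammation.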